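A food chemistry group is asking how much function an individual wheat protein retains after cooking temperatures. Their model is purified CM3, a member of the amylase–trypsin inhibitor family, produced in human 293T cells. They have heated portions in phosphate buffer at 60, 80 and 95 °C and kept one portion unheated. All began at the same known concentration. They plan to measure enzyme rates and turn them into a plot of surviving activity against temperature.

Begin with what a rate reveals. For simple reversible inhibition at fixed substrate, v = v0 / (1 + fC/K). Here v0 is the uninhibited rate, C is the nominal CM3 concentration, f is the fraction of activity surviving, and K is the concentration of unheated protein that halves the rate.

If CM3 does not inhibit the chosen enzyme, K is effectively infinite and v equals v0 whatever f is. The data then contain no information about heating. This is the danger with α-amylase and trypsin, because human-cell CM3 can lack activity against both. Missing partner subunits, tags, glycosylation or folding might be responsible, but the cause is unknown.

The decisive step is therefore to choose an enzyme with a measurable K. For this material the best candidate is α-glucosidase, on slender evidence that the unheated portion must confirm.

To obtain v, mix 50 µL of each CM3 dilution with 50 µL of yeast α-glucosidase, starting at about 0.1 U/mL in 100 mM phosphate, pH 6.8. After 10–15 minutes at 37 °C, add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside. Record linear slopes at 405 nm over 20 minutes and subtract enzyme-free slopes. Matched buffer supplies v0. Keep substrate around or below Km, since more substrate raises K for a competitive inhibitor.

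Check that unheated CM3 gives a dose response, acarbose inhibits and mock-purified material does not. A flat CM3 curve calls for another α-glucosidase source before any verdict of damage.

Now define I = 1 − v/v0, which gives I = fC / (K + fC). Half inhibition occurs at C = K/f, so the surviving percentage is 100 × IC50(unheated) / IC50(heated). At low doses I is approximately fC/K. If 50% is out of reach, use 100 × I(heated) / I(unheated) at one such dose.

The resulting plot describes enzyme inhibition by this recombinant protein. It does not measure the allergenicity or innate immune activity of cooked wheat.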